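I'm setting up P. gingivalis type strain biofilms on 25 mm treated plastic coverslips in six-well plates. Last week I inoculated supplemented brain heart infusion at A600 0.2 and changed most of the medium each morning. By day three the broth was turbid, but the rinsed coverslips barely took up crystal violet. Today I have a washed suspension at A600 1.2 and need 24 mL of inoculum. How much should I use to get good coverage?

Use 0.2 mL of suspension in 23.8 mL of pre-reduced medium, giving A600 0.01 (0.01 × 24 ÷ 1.2 = 0.2). Your turbid broth points to an attachment problem, and adding cells could worsen it, because dense inocula can suppress this organism's biofilms. A start of 0.01 establishes well even with your morning medium changes.

No firm failure threshold is known, so also seed 0.003, 0.03, 0.1 and 0.3, repeating across three independent cultures. Compare stain retained after rinsing, subtracting a medium-only coverslip. Whenever attachment disappoints, test downward first.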